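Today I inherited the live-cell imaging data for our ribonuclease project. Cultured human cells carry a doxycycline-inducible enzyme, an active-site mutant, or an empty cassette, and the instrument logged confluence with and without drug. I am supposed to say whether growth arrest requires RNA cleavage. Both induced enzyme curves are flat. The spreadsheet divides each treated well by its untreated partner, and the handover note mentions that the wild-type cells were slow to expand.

Compare the raw untreated curves across all three lines before dividing anything. I need to start there because inducible promoters can leak, and a trace of an efficient nuclease can cut many RNAs. My untreated wells are potentially a low dose of enzyme. Using them as denominators would hide any effect of that dose. With doxycycline, a mutant retaining slight activity could become plentiful enough to arrest cells too, so matching flat curves cannot show that cleavage is irrelevant.

I will seed equal viable counts from fresh, independently made populations and compare growth rates with the empty cassette in each condition. If only wild type is slow without drug, I have support for catalytic dependence. If both grow normally, I will titrate doxycycline to look for a dose that separates them. If both struggle, I need lower basal expression.

I will also confirm mutant protein after a short induction. Leak and residual cleavage are still guesses in these cells. A second active-site substitution that restores induced growth at similar protein levels would support the cleavage explanation.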